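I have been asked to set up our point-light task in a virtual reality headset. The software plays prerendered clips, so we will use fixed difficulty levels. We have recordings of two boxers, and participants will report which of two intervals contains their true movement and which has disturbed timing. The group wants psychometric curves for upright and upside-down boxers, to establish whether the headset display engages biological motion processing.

Before rendering anything, I need to settle what gets disturbed. Sliding each limb's animation track would be easy, but I would expect overlapping curves even if people saw the boxers perfectly well. An arm that is merely late probably still reads as human. I need the shoulder, elbow and wrist to disagree in time, because upright viewers catch that at about half the scrambling inverted viewers need.

I will render headless figures with three randomly selected limbs. At each level k, I will sample three offsets from −kS/2 to +kS/2, with duration S near 1.5 seconds. Every limb reuses these offsets, freshly permuted over its three joints. Half the trajectories will be visible at once, with staggered lifetimes of about 120 milliseconds, and both intervals will share an orientation.

From each curve I will read the 75 percent point, expecting inverted over upright to approach two. A control set with one offset per whole limb should give about one. I cannot assume those sizes carry over to a headset, so I will pilot both sets before fixing the levels.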